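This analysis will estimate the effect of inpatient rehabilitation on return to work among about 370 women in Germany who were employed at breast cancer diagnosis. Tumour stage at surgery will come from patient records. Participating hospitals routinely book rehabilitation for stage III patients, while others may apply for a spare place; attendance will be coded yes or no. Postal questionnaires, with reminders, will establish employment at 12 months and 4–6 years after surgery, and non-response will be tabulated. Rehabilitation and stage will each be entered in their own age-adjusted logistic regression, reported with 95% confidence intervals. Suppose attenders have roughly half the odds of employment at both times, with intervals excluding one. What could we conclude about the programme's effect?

Let's draw who ends up in rehabilitation. Stage III patients are booked routinely, while everyone else depends on spare places. Stage III also brings heavier treatment, more lasting disability and more recurrence, all of which reduce employment. Because stage and rehabilitation go into separate regressions, the rehabilitation estimate is adjusted only for age.

Could that imbalance halve the odds? We can try rough, illustrative numbers. Suppose 55 of the 370 women have stage III disease and all attend, while spare places run out after 65 of the other 315. Let employment be 40% in stage III and 75% in earlier stages, with rehabilitation doing nothing at all. Among the 120 attenders, about 22 plus 49 are working, giving odds of 71 to 49, or 1.45. Among non-attenders, the odds are 3. We get an odds ratio of about 0.48 from a programme with no effect.

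More spare places or a smaller stage gap would weaken that bias, but plausible values reproduce the whole result. Its persistence at 4–6 years doesn't help, because the consequences of advanced disease persist too, and the confidence intervals address only sampling error. Death and non-response could shift the later estimate further, though that is probably secondary to the booking rule.

We could therefore conclude only that attenders were less often employed, most likely in large part because they were sicker. We could not conclude that the programme harms employment, or even that it fails to help. We should put rehabilitation, stage and age in one model, after cross-tabulating attendance by stage. If nearly every stage III woman attends, that group has no useful comparators, and adjustment cannot create them. The informative comparison is then within stages I and II, remembering that women who apply may also differ in symptoms and motivation.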